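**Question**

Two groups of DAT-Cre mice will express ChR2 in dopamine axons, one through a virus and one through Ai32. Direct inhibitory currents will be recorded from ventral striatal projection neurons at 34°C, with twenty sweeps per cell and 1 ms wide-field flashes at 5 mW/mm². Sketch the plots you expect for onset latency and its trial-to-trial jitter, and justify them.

**Model answer**

The groups share a pathway but differ in how it is activated. If activation takes a fixed extra time, c, each latency L becomes L + c. The mean increases by c, whereas SD(L + c) = SD(L).

Here c is probably the extra time that axons with lower reporter expression need to reach threshold. Algebra cannot show that this time is constant, but with strong flashes the corresponding connection in dorsal striatum behaves roughly as though it were, and the ventral one plausibly does too. Drawing jitter in proportion to latency would exaggerate it.

The latency plot should therefore show Ai32 above virus, with the size of the gap left for pilot recordings to establish. The jitter plot should show both groups low, with overlapping points. Each point represents one cell: the mean of its twenty single-sweep onsets in the first plot, and their standard deviation in the second.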